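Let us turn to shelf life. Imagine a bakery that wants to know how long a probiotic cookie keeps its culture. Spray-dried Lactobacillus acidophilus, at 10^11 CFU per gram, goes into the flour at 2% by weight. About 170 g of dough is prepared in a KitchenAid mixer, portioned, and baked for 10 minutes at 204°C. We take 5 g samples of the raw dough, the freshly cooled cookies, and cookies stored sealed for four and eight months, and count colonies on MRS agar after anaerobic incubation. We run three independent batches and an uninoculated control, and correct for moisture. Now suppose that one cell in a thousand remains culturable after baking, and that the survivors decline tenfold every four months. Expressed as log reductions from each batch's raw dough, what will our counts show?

We will see reductions of about 3 logs after baking, 4 at four months and 5 at eight months. One survivor in a thousand accounts for the first three logs, and each storage interval adds another. If the dough holds roughly 10^9 CFU per gram, we will count about 10^6, 10^5 and 10^4, all readily measured on plates. Could uneven mixing blur these steps? Portions would have to differ nearly tenfold to mimic or hide one, yet each 5 g sample of machine-mixed dough contains tens of milligrams of fine powder. Even a twofold difference would shift a count by only 0.3 log, so our three batches should show the decline clearly.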